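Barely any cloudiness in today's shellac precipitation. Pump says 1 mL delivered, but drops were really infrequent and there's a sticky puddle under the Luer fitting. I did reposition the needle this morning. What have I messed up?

You probably loosened the Luer connection when you moved the needle, so most of the shellac ended up in that puddle. The pump only reports plunger travel.

1. Clean the fitting with ethanol, replace it if cracked, and reseat it firmly, ideally with a Luer lock.
2. Fit a fresh needle, since dried shellac or a kink could have blocked it and forced the leak.
3. Prime the line, then pump 0.5 mL into a tared, covered vial. An ethanolic solution should give about 0.4 g, with the joint staying dry.
4. Rerun with fresh aqueous phase, as you don't know how much went in today.

Keep the tip above the liquid so shellac doesn't precipitate inside it, and flush with ethanol straight afterwards.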